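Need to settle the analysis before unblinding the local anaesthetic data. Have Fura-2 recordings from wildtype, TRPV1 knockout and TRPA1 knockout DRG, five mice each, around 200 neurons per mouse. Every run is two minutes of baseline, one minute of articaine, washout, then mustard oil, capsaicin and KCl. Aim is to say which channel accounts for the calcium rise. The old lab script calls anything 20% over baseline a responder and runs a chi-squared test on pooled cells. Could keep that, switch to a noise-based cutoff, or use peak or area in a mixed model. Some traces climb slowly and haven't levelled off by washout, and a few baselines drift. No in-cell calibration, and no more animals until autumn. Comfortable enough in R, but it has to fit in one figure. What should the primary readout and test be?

Use baseline-subtracted area under the 340/380 ratio during the articaine minute, with mouse as the replicate. Area needs no cutoff, plateau or calibration, counts can hide smaller responses, and pooled chi-squared overstates significance.

1. Include all KCl-positive neurons. Don't select on mustard oil or capsaicin, since the knockouts remove those responses.
2. Subtract the final 30 seconds' mean baseline, and fix a drift exclusion limit while blinded.
3. Fit `area ~ genotype + (1|mouse/coverslip)` in lmerTest, with Dunnett comparisons against wildtype. If residuals are badly skewed, use Welch tests on mouse means with Holm correction.
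4. Plot mean traces beside the 15 mouse means, with differences and 95% intervals.

Keep per-mouse responder percentages (five baseline SDs) as secondary. Both channels may contribute, and with five mice, a nonsignificant difference won't exclude either. TRPV1 deletion may also weaken TRPA1 responses, though this varies between labs and agonists, so report any deficit as TRPV1-dependent and check it with acute blockade (1 µM BCTC) in wildtypes come autumn.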